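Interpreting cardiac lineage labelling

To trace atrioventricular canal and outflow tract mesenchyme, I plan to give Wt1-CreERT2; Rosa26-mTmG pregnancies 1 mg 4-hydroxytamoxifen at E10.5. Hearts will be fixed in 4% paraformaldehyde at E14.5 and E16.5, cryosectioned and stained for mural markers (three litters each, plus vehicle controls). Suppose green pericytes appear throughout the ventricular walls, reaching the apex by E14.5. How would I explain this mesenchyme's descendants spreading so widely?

A cell turns green if it contains CreERT2 during the day or so when 4-hydroxytamoxifen is available. At E10.5, the main Wt1-expressing cardiac cells are epicardial cells spreading over the heart, including the ventricles and apex. Such a cell recombines its reporter permanently, and over the next few days its descendants move into the underlying myocardium, where some become pericytes. At fixation they retain GFP but no record of their starting position.

Epicardial labelling is therefore the principal activity of this driver, easily sufficient to produce the whole pattern. Canal and outflow cushion mesenchyme at this stage derives mainly from endocardium and, in the outflow tract, neural crest, and Wt1 does not selectively mark it. Vehicle controls detect only drug-independent recombination, so they cannot separate these sources.

No long migration needs explaining. The green pericytes most likely descend from overlying epicardium and moved a short distance inward, so they cannot be credited to cushion mesenchyme. Hearts collected at about E11.5 should confirm a green surface with largely unlabelled cushions. Testing a cushion contribution requires a driver that spares epicardium, such as an early Nfatc1-CreER or Cdh5-CreERT2 pulse for endocardial derivatives, with the initial labelling mapped because these also mark endothelium elsewhere.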